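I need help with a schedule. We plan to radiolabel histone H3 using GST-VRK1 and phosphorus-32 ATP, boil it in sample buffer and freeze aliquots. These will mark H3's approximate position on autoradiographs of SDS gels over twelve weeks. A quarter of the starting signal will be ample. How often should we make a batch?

You are using an enzyme with a bulky appendage, and appendages can alter what a protein acts on. Indeed, this preparation can label H3 when untagged VRK1 doesn't detectably do so, despite normal control results. Anyone claiming H3 as VRK1's own substrate would have to cleave the tag and retest it beside an established one.

But that mistake lies in crediting the kinase, and you only want a position marker. Labelled H3 serves that purpose whatever enabled its labelling.

So use the fusion as it is. Phosphorus-32 has a half-life of about fourteen days, leaving a quarter after four weeks. Make batches with fresh ATP at the start, after four weeks and after eight.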